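Anyone used to raising nematodes on live bacteria would expect half rations to do little harm. With heat-killed bacteria, however, halving the food can stop larvae from maturing at all. Heating probably destroys nutrients, leaving an apparently ample diet with almost no margin.

Complete medium can be similarly deceptive. Fly cells overproducing the signaling protein Hedgehog need cholesterol to process it, and cannot make their own. When the medium supplies too little, secretion looks poor. In both cases, a diet that seems sufficient fails to support one demanding task.

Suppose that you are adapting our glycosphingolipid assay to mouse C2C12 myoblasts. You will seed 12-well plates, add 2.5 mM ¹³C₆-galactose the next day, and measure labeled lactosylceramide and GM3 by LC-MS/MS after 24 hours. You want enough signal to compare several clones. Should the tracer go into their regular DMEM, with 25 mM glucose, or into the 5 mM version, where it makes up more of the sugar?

The second option reduces the food supply during the very task being measured, and survival on a ration doesn't show that production is unaffected. Lipid synthesis corresponds to larval growth or Hedgehog processing, and glucose to the ingredient that runs short. Capable clones could then be scored as weak.

Unlike extra cholesterol, extra glucose has a possible cost in tracer dilution, so the balance has to be measured. In human fibroblasts it reportedly favors high glucose, with much poorer labeling at low or zero glucose, probably because synthesis slows. That evidence is thin, and myoblasts may differ.

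1. Start with regular 25 mM glucose DMEM, and do not starve the cells.
2. Before adopting anything lower, test 0, 5 and 25 mM for 24 hours, each with 2.5 mM tracer.
3. Acquire both M+6 and M+12. Even in high glucose, M+12 accounts for over 70% of labeled lactosylceramide and GM3 in fibroblasts.
4. Calculate labeled fraction and labeled amount per milligram of protein, and lower glucose only if the amount holds up.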